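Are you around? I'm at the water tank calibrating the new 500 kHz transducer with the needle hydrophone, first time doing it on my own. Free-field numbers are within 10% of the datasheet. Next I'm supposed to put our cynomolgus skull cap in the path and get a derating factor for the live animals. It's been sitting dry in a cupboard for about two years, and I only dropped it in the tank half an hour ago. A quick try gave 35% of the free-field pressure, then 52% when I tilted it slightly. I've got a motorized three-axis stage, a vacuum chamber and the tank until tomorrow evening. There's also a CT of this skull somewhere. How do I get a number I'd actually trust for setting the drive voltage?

Degas the skull first and discard both readings. After two years dry, its pores hold air that blocks ultrasound. Tilting also changes the incidence angle and can move the focus off the needle.

1. Submerge it in degassed water under vacuum for several hours, ideally overnight, until bubbling from the bone stops. Transfer it underwater.
2. Tomorrow, repeat the free-field measurement in degassed water, using short, low-amplitude bursts and gating out echoes.
3. Clamp the cap at the treatment distance and angle, with the whole beam clearing its cut edges.
4. Scan all three axes to find the peak again, setting travel limits to protect the needle. Divide by the free-field peak pressure at the same drive.
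5. Repeat at five or so realistic placements for a mean and range. Recheck the first after more degassing. If transmission has risen, air remained.

Very roughly 50 to 70% would be plausible. Divide your desired brain pressure by the measured fraction, then read the voltage from your free-field calibration. Check that your highest transmission would still be safe.

Use the CT to compare thickness with your animals, since one cap cannot represent them all. Scalp, muscle and brain add loss, but start low in vivo and adjust using cavitation monitoring if you have it.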